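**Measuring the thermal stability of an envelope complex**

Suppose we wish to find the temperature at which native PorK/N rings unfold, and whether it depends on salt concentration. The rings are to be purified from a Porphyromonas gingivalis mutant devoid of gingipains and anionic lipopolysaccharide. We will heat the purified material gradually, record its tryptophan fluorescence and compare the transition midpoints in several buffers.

Every tryptophan-containing protein contributes to a melting curve, so the result depends above all on sample composition. The established type III needle-complex isolation is a tempting choice, but it fails here. It applies lysozyme before lysis and leaves this mutant's rings as a minority among OmpA-like proteins, whose signal could be mistaken for theirs. The following procedure makes PorK and PorN the dominant proteins in their fraction.

1. Lyse the cells on ice for 45 min in 50 mM Tris pH 7.5, 150 mM NaCl, 0.5 M sucrose, 5 mM MgCl₂ and 1% dodecyl maltoside (DDM), with protease inhibitors and Benzonase.
2. Remove debris at 10,000 × g for 25 min.
3. Centrifuge the cleared lysate at 142,000 × g for 40 min.
4. Disperse the pellet in 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM, 5 mM EDTA and protease inhibitors. Add lysozyme to 0.5 mg/mL and hold at 37 °C for 15 min.
5. Collect the rings again at 142,000 × g for 40 min.
6. Resuspend in 10 mM Tris, 500 mM NaCl, 5 mM EDTA and 1% DDM, and band in 30% w/v CsCl at 214,200 × g for 17 h.
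7. Dilute the fractions in that buffer with DDM reduced to 0.5%, and pellet at 543,200 × g for 30 min.

Steps 4 and 5 should be kept whole. The contaminants are probably held together by residual peptidoglycan, but their removal could be due to either the digestion or the warm wash.

Identify the bands by mass spectrometry, because contaminants near 40 and 60 kDa can pass for PorN at 45 kDa and PorK at 60 kDa. Expect a few minor proteins and some aggregation, and look for clipped PorN. The product lacks PorL and PorM, and its rings are paired, perhaps artificially, so the midpoint will describe the isolated complex in DDM.

Choose the fraction richest in full-length PorK and PorN, divide it among the test buffers at equal protein and detergent concentrations, and heat all samples at the same rate.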